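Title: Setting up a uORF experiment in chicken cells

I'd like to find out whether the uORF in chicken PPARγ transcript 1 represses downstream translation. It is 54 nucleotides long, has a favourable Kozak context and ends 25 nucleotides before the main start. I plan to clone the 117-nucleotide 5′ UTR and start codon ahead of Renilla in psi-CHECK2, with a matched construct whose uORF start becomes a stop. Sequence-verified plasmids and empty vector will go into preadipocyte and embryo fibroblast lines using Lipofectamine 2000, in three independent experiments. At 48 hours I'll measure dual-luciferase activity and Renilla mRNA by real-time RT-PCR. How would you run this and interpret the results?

If the uORF represses translation, removing its start should raise Renilla activity without a matching rise in mRNA. That is what I would expect, since a favourable Kozak context captures scanning ribosomes and a 25-nucleotide gap allows little time for reinitiation.

Might the result be peculiar to luciferase? That would require the downstream coding sequence to control the uORF's action, a real concern when the two overlap. Here the uORF, its stop and the spacer all lie within the native UTR you are cloning, and both constructs share the same reporter. The coding sequence might alter the size of the effect somewhat, but is unlikely to create it.

Run the constructs side by side, normalise Renilla to the plasmid's firefly activity, and measure Renilla mRNA relative to firefly mRNA using DNase-treated RNA and no-RT controls. Divide normalised activity by normalised mRNA, treating each independent experiment as one replicate per cell line. Proportional rises in both would indicate an effect on transcript abundance. Higher activity per mRNA in the mutant means the uORF represses downstream translation.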